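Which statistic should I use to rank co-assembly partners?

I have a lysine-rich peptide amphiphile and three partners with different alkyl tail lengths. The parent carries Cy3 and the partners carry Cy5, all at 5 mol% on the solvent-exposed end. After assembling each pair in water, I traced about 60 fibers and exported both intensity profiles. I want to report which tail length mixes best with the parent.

Most people would sort the pairs by mean cross-correlation, trusting that any dye effect cancels because the labeling scheme is constant. That trust is unsafe. Simply trading Cy3 and Cy5 between monomers can change the mean and the shape of the distribution, even with your loading and attachment site. The dyes probably disturb each monomer differently, though the mechanism is unproven and there is no known correction. You have to check your own molecules.

1. Make both conjugates of all four monomers. Those eight conjugates give six co-assemblies, covering each pair both ways.

2. Premix in hexafluoroisopropanol, dry, and redissolve in dilute acid. Add base slowly until circular dichroism (CD) near 220 nm levels off. Work there, since residual micelles distort CD and exchange data.

3. Compute the zero-shift normalized cross-correlation for every fiber, and plot the two assignments separately. If trading dyes changes the order, or moves a mean about as much as the pairs differ, don't rank from images. Neither averaging the assignments nor tracing more fibers is a dependable fix, although images can still show self-sorting or large blocks.

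4. Record plateau CD for unlabeled mixtures at several compositions and one total concentration. Calculate θmix − [xθA + (1 − x)θB], where x is the parent's mole fraction and θA and θB are the pure parent and partner signals. A departure beyond replicate error suggests mixing. Additivity suggests segregation, unless the pure signals are too similar to tell.

5. Dilute unlabeled 1:1 copolymers and each pure polymer 100-fold into D2O, checking that fibers remain. Provided the masses are distinguishable, track each monomer's fully deuterated fraction by mass spectrometry from minutes to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast fraction. Mixed monomers approach similar kinetics, while segregated ones stay distinct even if both slow.

Report the qualitative order on which CD and exchange agree, since neither gives block length. Cite imaging as support only if both assignments match that order.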